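Can a good harvest conceal a failed process? Biochemists engineer bacteria to put a phosphate-bearing amino acid at one position in a protein. In some strains, a miss ends the chain. In others, an ordinary amino acid slips in, and the flask fills with protein that may mostly lack phosphate. Wherever a substitute can finish the job, measuring output flatters the intended process, however often the measurement is repeated.

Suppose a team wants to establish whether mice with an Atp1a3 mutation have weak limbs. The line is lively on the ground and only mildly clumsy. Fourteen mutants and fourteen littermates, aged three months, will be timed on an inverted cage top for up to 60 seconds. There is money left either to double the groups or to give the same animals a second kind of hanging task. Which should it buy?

Seconds on the lid are this team's harvest, and strong limbs are only one way to produce them. Healthy mice clamber about. Impaired mice, even hyperactive ones, can settle in one spot, hook their hind paws over the bars and curl their tails around them. The evidence is limited, but this is probably why they can last just as long. Doubling the groups could simply make a misleading tie more persuasive, while a large deficit went unseen.

The money should go on the second task. Film the lid test and score movement, hooking and tail wrapping. Then let each mouse grasp a single 3 mm rod, fixed between posts about 60 cm above padding, for three trials of up to a minute. Count reaching a post as success. Along with time to fall, record whether it lifts its hindquarters and inches along, as healthy mice typically do, or dangles by its forelimbs.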